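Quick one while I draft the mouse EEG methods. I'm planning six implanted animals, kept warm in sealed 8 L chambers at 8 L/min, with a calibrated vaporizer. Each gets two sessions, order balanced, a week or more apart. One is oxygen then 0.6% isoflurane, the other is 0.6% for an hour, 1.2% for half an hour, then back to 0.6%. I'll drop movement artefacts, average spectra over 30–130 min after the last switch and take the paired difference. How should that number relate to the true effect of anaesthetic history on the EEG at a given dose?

The detail that matters is the 30 minutes you discard after the last switch. One session approaches 0.6% from below and the other from above, so any lag in brain isoflurane would look like an effect of history, with the step-down session appearing deeper.

For that to matter, the lag would have to last tens of minutes. An 8 L chamber at 8 L/min has a time constant of about one minute, so the gas is about 99% exchanged within five. Mice have very high ventilation and cardiac output for their size, and the brain follows within roughly a few more minutes. Fat releases isoflurane more slowly, but that trickle is largely exhaled and adds very little to arterial levels against a continuously supplied 0.6%. Your window opens several brain time constants after the switch and then averages another 100 minutes, so I would treat the concentrations as matched.

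The paired difference should therefore be a fair estimate of the true history effect at 0.6%, with no appreciable inflation from drug carryover. Warming prevents cooling from mimicking deeper anaesthesia, pairing removes stable animal and electrode differences, and balanced sessions a week apart handle order. With six mice, the main uncertainty is sampling error, so report the individual differences and a confidence interval. In the methods, describe it as the mean effect of the preceding 90-minute exposure, measured 30–130 minutes after returning to 0.6%.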